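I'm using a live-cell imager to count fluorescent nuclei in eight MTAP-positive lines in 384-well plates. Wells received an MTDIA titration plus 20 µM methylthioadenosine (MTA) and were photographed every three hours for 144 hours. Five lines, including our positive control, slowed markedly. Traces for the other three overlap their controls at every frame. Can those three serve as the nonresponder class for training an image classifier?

Don't label them yet. However frequent the images, they cover just six days, and an unaffected line can show a nanomolar IC50 by day 12, possibly after temporarily compensating with more MTAP. Image for at least 12 days, renewing medium, inhibitor and MTA every 48 hours and replating into larger wells every four days. Using split-corrected live counts, find the dose that halves cell number relative to MTA alone. The required duration is uncertain across models, so continue while that dose falls. Assign only persistently unaffected lines to the nonresponder class.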